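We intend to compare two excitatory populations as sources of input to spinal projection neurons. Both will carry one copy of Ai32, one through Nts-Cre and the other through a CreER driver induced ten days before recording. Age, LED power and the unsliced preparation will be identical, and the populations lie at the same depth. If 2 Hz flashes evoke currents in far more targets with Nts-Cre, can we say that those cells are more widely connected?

Most reviewers would ask about light penetration, but equal depth and illumination answer that. The less obvious inequality is how long each group has been making the protein that lets you stimulate it. An identical allele needn't give identical drive when one copy has been active since development and the other for days, and the difference in drive is easily mistaken for biology.

Your induced population has the handicap. If many of its cells stay below threshold, their synapses go uncounted, and Nts-Cre wins even if the wiring is the same. In one inducible dorsal horn line, brief flashes evoke no spikes at a week, and responses become functional at around three weeks, probably as opsin accumulates. Even then, currents are smaller than with constitutive drivers. Your pulse rate adds a separate uncertainty, since Nts-Cre cells in unsliced cord follow 0.1 Hz but often miss at 2 Hz. The proposed result therefore wouldn't establish a difference in connectivity.

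Extend the wait to three weeks or more, and hold it constant among the induced mice. In each population, measure peak photocurrent at −70 mV during a 500 ms step. Don't stop at matching currents, because populations with similar photocurrents can fire quite differently. Measure spike probability and jitter from rest at 0.1, 2 and 10 Hz with the mapping LED. Compare the proportions of responding targets only at a rate that both populations follow reliably, trying ten 5 ms pulses at 0.1 Hz first.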